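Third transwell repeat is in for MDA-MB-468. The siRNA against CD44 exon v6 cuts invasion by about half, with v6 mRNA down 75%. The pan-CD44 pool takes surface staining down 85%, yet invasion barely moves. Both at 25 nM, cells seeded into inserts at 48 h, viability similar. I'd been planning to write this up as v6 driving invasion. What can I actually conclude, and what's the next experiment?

You can conclude that this siRNA reduces invasion, but not yet that v6 drives it. An off-target effect is my leading explanation, because the pan-CD44 pool should remove v6-containing isoforms too. Alternatively, the pool may spare v6 protein, or invasion may depend on the balance between isoforms. A v6 siRNA skews that balance and may also raise or lower isoforms lacking v6, whereas the pool lowers them all together.

1. Next, repeat the transwell with three new v6 siRNAs with different seeds at 5–10 nM, alongside the original, the pool and a non-targeting control. Include a C911 version of the original at the same dose, which keeps its seed but loses on-target cleavage. If that still cuts invasion, the effect is off-target.

2. In the same cells, measure surface v6 and total CD44 at seeding and at the endpoint. If the pool lowers v6 as much as the original siRNA does, a simple requirement for v6 is unlikely. Count a parallel plate too, to catch growth differences.

3. For each siRNA, run qPCR for v6, CD44s, other expressed variants and a shared region, starting with any leftover RNA. Untargeted isoforms usually move less than the target, in a direction that depends on the siRNA, so check whether invasion falls whichever way they move.

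4. If the new siRNAs reproduce the effect and C911 doesn't, rescue with an siRNA-resistant v6-containing isoform, comparing it with CD44s. Rescue by v6 alone would support your claim, but could also work by restoring the ratio. To test isoform balance, combine the v6 siRNA with the pool, which should then restore invasion.

If the new siRNAs deplete v6 protein without affecting invasion, drop the v6 claim for this assay.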